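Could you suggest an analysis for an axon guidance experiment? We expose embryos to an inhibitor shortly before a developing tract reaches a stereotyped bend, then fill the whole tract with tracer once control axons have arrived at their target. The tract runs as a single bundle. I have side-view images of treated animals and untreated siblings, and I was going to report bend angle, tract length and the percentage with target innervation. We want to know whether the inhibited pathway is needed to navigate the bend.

Make your primary score how much of the tract gets past the bend. When guidance fails, many axons often stop there while the rest turn correctly and reach the target. Those successful axons supply a normal angle, length and arrival score, so all three can miss the defect.

1. Blind the images. Use controls to fix landmarks for the bend, an edge rule and an endpoint for measurement.
2. Measure the width at the bend, W1, perpendicular to the tract.
3. Measure the greatest width beyond it, W2.
4. Calculate W2/W1 for every well-filled specimen, including those with innervated targets. Enter zero if axons arrive but none pass, and tally tracts that never arrive separately.
5. Compare treated animals with their siblings.

A lower ratio suggests stalling. Confirm that axons end at the bend and that the drop is not simply due to a wider W1. Record direction and straying too, since a wholly misdirected tract can keep its width. Support for this score comes from one frog choice point, so check its consistency in your controls.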